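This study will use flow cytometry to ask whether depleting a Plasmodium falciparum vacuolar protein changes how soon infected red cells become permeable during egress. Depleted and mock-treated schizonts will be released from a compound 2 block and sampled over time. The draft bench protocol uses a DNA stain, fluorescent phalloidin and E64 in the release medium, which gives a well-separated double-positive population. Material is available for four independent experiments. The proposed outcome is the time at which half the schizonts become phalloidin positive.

The double-positive population accumulates because E64 prevents host cell rupture, and that same inhibitor can delay poration. Times from washout may roughly double and become more scattered, whichever instrument reads them. Giving E64 to both cultures does not cancel the bias, because the depleted protein may act through its target. The primary outcome will therefore be measured without E64.

**Release.** Both cultures will spend five hours in 1 µM compound 2. Each will then be split and washed into 37°C medium with or without E64. Washout defines time zero.

**Sampling.** We will measure a blocked baseline aliquot, then read aliquots with counting beads every two minutes from 4 to 30 minutes. An E64-free pilot will determine whether this window needs adjusting.

**Primary outcome.** Uninhibited cells burst within seconds of poration, so we will follow the loss of intact schizonts, gated by DNA signal and scatter. The fraction ruptured is 1 − R(t)/R(0), where R is the ratio of schizonts to beads. We will interpolate the time to half the final ruptured fraction and report it as an upper bound on the corresponding poration time. Parallel DIC imaging will confirm that schizont loss reflects egress.

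**Early and absent events.** Losses before the first sample will count as ruptures at or before four minutes, with a continuously blocked aliquot controlling for handling losses. The fraction remaining intact will be reported.

**Comparison.** We will calculate the depleted-minus-mock difference within each experiment and report its mean and confidence interval.

**Separate E64 arm.** This arm will establish whether poration occurs at all and whether any phenotype needs cysteine protease activity. Findings on the delay vary between laboratories, and evidence for masking is thin. We will therefore check whether poration with E64 comes later than rupture without it, and compare the depleted-minus-mock difference between arms across experiments.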